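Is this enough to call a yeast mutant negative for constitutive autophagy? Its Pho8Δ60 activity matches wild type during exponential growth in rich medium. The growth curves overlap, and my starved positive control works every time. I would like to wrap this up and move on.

Not yet. Fast growth can dilute the activated reporter until real induction disappears into background, even when both strains grow equally fast. Starved cells barely divide, so that control cannot reveal the problem.

Arrest log-phase cultures of both strains with 200 mM hydroxyurea, then compare activity per unit protein at zero, four and eight hours. An active mutant should climb while wild type stays level. Check that Sch9 remains phosphorylated, showing that TORC1 is still on. The supporting evidence covers only one allele, but without arrest your negative is inconclusive.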